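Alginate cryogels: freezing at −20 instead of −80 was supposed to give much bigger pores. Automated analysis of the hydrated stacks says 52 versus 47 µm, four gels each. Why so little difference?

My first suspicion is that the two sets froze more similarly than the freezer settings suggest. Small samples at −20 often supercool and then freeze abruptly, giving fine crystals, while plastic moulds in −80 air cool fairly slowly. But rule out the analysis first, since that needs no new gels.

Put raw slices from matched depths side by side and measure about 30 pores per gel by hand, blinded. If the −20 pores are clearly bigger, overlay the mask. Specks or loose strands inside pores cap inscribed-sphere sizes, watershed can split large pores, and shallow stacks cut them off. Remove small isolated objects, ease the splitting and image a larger volume. Compare volume-weighted distributions too, because numerous small pores can swamp a number average. Look at an XZ view as well, since long ice channels can have similar widths despite very different lengths.

If the images really look alike, put a fine thermocouple in a spare sample in each freezer, and compare the nucleation temperature and the length of the freezing plateau. For bigger pores, seed with ice at about −3 to −5 °C, then cool slowly to −20 in an insulated box. For smaller ones, put the mould on a metal block prechilled to −80. Keep the volume and mould identical.

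The other real possibility is that the chemistry is erasing the difference. If the alginate starts crosslinking before it freezes, the network restricts ice growth, so prechill everything and freeze immediately after adding crosslinker. If you freeze-dry and then add calcium, shrinkage or collapse on wetting can remodel the pores. Comparing dry and hydrated sections will show this, and crosslinking in calcium chloride in aqueous ethanol helps preserve the structure.

With four gels each, 52 versus 47 µm may be no difference at all, so treat each gel as one replicate. If controlled freezing still gives too little range, lower the alginate concentration or use a sieved sacrificial porogen.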